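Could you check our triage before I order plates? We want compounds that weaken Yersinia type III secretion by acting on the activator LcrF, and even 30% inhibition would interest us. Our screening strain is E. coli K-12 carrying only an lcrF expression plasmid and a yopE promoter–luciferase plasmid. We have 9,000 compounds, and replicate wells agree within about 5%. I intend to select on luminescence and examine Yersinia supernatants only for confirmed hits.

Go ahead as planned. A yop reporter can miss modest inhibitors when it senses export indirectly, through feedback that seems to require a strong secretion block. Your E. coli strain has no Ysc apparatus, and its light reports the very activity you want to inhibit, LcrF-driven transcription.

Normalize to vehicle and cell density, select wells more than three standard deviations below vehicle, and repeat them. Use a constitutive luciferase control to remove toxic compounds and enzyme inhibitors. Then titrate the survivors and test their effect on secretion in Yersinia.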